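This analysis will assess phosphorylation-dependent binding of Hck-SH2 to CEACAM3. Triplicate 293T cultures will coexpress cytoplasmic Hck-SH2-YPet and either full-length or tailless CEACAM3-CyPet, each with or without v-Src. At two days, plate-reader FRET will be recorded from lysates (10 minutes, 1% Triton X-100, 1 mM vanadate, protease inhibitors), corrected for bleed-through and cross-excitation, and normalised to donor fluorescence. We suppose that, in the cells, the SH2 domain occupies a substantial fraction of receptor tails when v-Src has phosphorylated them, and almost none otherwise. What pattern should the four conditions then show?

Your reader will report CyPet and YPet lying within roughly 10 nm of each other in the lysate, so complexes must persist after extraction. SH2 binding exchanges within seconds and will re-equilibrate on dilution. Losing most of the signal would require free SH2 to fall well below its dissociation constant, roughly 0.1–1 µM for a good phosphotyrosine site. Strong 293T expression, roughly 10–30 µM, diluted 30- to 100-fold leaves about that same range. I would therefore expect attenuation with measurable binding remaining, helped by the weak mutual affinity of CyPet and YPet. A very dilute lysate could lose it.

Dephosphorylation could also hide binding, but vanadate and brief lysis should limit that. As for false signal, Triton disperses membrane crowding, and the free fluorophores are too dilute for appreciable chance FRET. Any association between the tags alone would also appear in your controls, so without SH2 binding all four conditions would look alike.

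Expect clearly raised FRET only for full-length CEACAM3 with v-Src. Full-length without v-Src and both tailless conditions should sit together near baseline. Keep lysis volumes small and equal, check that YPet levels are comparable, and expect the signal to understate occupancy in the cells.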